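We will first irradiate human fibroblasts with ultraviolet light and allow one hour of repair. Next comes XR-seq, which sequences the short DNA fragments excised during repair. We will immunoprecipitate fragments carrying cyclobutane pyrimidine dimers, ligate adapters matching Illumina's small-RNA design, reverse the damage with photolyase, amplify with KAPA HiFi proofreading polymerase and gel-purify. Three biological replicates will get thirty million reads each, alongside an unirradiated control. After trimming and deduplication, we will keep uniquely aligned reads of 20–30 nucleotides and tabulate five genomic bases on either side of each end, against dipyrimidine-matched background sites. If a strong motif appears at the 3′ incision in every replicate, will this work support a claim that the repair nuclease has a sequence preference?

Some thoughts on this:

A read end marks where the trimming software found an adapter on a fragment that was captured, ligated and amplified. Treating those ends as a fair sample of incisions assumes that none of these steps favours particular terminal bases.

The lesion itself could create a pattern, since dimers form at dipyrimidines a fairly fixed distance from the 3′ cut. The matched background largely accounts for that. Chance and contaminating DNA are also minor worries, given thirty million reads per replicate, damage-specific capture and an unirradiated control.

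Library preparation is harder to dismiss. Ligation efficiency depends on the bases at the junction and on how the fragment pairs with the adapter, and that junction is exactly the inferred incision site. A threefold recovery advantage would lift a base from 25 to 50 per cent with no nuclease preference at all. Every replicate shares the same reagents and would repeat the bias, while the unirradiated control contains almost no excision products with which to reveal it. Deduplication cannot restore fragments that were never captured.

Genomic bases beyond the cut might seem immune, because the ligase never meets them. However, a proofreading polymerase can shorten a primer's mismatched 3′ end and extend it from a partial match. Where an insert resembles the start of the adapter, mispriming can yield a shortened product, and trimming then removes the genuine matching bases as adapter. After alignment, these reappear as a motif immediately outside a false end.

As designed, the work would not support the claim, because there is a serious risk that even a strong, reproducible motif comes from library construction. Two additions would make it interpretable. Synthetic dimer-containing fragments of known length with randomised ends should pass through the whole workflow to measure bias and truncation, and part of one sample should be prepared with unrelated adapters and primers. A nuclease preference becomes credible if the motif exceeds the synthetic bias and survives the adapter change.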